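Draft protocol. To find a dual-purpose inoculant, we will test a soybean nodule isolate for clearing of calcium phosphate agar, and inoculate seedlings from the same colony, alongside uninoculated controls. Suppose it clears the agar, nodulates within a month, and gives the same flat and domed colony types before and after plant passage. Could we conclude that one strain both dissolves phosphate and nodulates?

Comments. The claim depends on the smallest observed object being a single unit. An unresolved group displays the sum of its members' effects. At overactive fly synapses, for example, signals attributed to one packet of transmitter are too large, probably because several packets are released at once.

Here one bacterium could clear the agar while another makes the nodules, and you would announce a strain that doesn't exist. Partners can found one colony, probably as a clump, and occupy one nodule. Recovering both types therefore doesn't show that they are forms of one organism. Add these steps.

1. Find a dilute sodium deoxycholate concentration that both types survive, using a detergent-free control.
2. Vortex one colony in that solution for five minutes at maximum speed.
3. Dilution-plate and incubate for at least seven days.
4. Check several colonies of each type for true breeding and repeatable BOX-PCR fingerprints.
5. Repeat both assays, and claim both traits only for a line that shows them alone.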